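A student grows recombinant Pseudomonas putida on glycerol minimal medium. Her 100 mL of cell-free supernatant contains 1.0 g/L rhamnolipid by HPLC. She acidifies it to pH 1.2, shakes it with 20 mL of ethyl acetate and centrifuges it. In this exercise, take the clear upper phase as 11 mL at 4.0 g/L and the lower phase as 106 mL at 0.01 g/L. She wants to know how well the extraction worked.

Question 1. What fraction did she recover?

Answer. Concentration times measured volume gives a starting mass S of 100 mg, an aqueous mass A of about 1 mg and an organic mass O of 44 mg. Recovery, O/S, is 44%. Looking only at the water would mislead her, because removal, (S − A)/S, is 99%.

Question 2. Would extracting the water again help?

Answer. It could add only about 1 mg. The missing 55 mg is probably held with proteins and peptides in an interphase between the liquids, although this is an inference from the balance. She should save that layer.

Question 3. Which change matters most next time?

Answer. She should set the pH to 3.0, bringing it back with NaOH if she overshoots, before adding solvent. Both stronger acid and near-neutral conditions enlarge the interphase. Since the exact optimum is uncertain, a persistent layer calls for triplicate extractions at pH 2, 3, 4 and 5, keeping whichever gives the highest O/S and sharpest boundary.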